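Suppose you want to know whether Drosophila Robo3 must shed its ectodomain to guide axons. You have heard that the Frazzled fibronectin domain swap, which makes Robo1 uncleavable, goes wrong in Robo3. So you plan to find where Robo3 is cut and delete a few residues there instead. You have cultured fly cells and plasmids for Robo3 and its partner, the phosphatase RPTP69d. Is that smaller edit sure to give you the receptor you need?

No, although it is the best place to begin. Remember what you are trying to avoid. In cultured cells, Robo3 carrying Frazzled's first fibronectin type III domains gives the same cleavage pattern as before and no longer detectably binds RPTP69d. The phosphatase also stops raising its surface level, most likely through that loss of contact. Your deletion spares far more of the receptor, but it could still leave cutting intact or disturb the partnership.

So locate the cut, using truncation standards or mass spectrometry, and keep the native domains wherever you can. Then express your mutant and wild type side by side, each with and without RPTP69d, and ask three things. When you blot lysates and medium, does the mutant release less ectodomain? Does it still co-immunoprecipitate with RPTP69d? And when you biotinylate the surface and divide pulled-down Robo3 by input, does RPTP69d still push that ratio up?

Make flies when all three answers are yes. Until then, keep redesigning, and do not credit any phenotype to shedding alone.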